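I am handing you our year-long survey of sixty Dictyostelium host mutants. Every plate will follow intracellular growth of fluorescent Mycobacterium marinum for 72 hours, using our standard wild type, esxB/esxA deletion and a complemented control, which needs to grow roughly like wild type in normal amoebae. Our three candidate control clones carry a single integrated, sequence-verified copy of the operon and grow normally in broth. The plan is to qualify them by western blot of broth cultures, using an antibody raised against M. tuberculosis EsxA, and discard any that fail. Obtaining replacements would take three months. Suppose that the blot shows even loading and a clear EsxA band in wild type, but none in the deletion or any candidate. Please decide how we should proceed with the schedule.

Taken at face value, the rule discards all three clones and costs three months. But the control's job is to grow like wild type inside amoebae, so I need to know whether a blank lane from broth predicts failure there.

Could the antibody be missing the M. marinum protein? The wild-type band, absent from the deletion, rules that out. Loading is even, and sequence verification excludes a damaged coding region. Three separate accidents also seem unlikely, which points to something the clones share by design.

What distinguishes them from wild type is that their operon is a reintroduced copy, presumably at another site and without its full upstream context. That can lower transcription or message stability, or change when the genes are expressed. They could therefore make EsxA below the blot's detection limit, or make more inside a host than in broth. Replacements built the same way would probably give the same blank lanes.

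Would a little protein be enough? My background understanding of ESX-1 is that EsxA levels in broth track virulence imperfectly, and there is no reason for the amount needed to damage a phagosome to match an antibody's detection threshold. Still, the construct might be silent, or the deletion might disturb neighbouring genes. Normal broth growth cannot distinguish these possibilities, because the system is dispensable there. I think rescue is quite plausible, but I am confident only that this blot cannot decide it.

The survey's own assay can decide it in 72 hours per run. I will keep all three candidates and infect normal amoebae with each, beside wild type and the deletion at matched inocula, in three independent runs. Beforehand, I will define a pass as growth relative to starting fluorescence that falls near wild type and clearly above the deletion. That should take two to three weeks.

The survey then starts with a clone that passes, whatever its blot showed. Only if all three fail in amoebae will I spend the three months, and then on a redesigned construct.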